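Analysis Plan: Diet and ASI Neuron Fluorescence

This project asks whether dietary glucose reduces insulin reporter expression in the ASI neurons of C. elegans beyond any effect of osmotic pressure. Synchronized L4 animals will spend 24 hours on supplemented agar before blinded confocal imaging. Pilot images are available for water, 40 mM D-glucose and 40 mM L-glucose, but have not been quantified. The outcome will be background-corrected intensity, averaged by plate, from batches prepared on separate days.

A quick subtraction of L-glucose from D-glucose would label everything they share as osmotic. Because L-glucose can itself suppress an insulin reporter, that calculation could return zero despite a substantial glucose effect. Every batch will therefore include 40 mM sorbitol as the osmotic reference, and L-glucose will address dependence on metabolism.

We will model plate means by treatment and batch. The primary comparisons will be each glucose against sorbitol, with 95% confidence intervals. Failure of sorbitol to differ significantly from water will not count as sufficient evidence.

Under an additivity assumption, we will divide the total change into osmotic (sorbitol minus water), shared nonosmotic (L-glucose minus sorbitol) and D-specific (D-glucose minus L-glucose) components, each with its interval.

Comparable suppression by all solutes will be read as probably osmotic. Suppression by both glucoses beyond sorbitol will support a metabolism-independent effect. Suppression confined to D-glucose will suggest metabolism or stereospecific recognition.

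All four arms will be repeated on killed bacteria to address microbial metabolism. An inconclusive sorbitol estimate will prompt testing of an unrelated osmolyte.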